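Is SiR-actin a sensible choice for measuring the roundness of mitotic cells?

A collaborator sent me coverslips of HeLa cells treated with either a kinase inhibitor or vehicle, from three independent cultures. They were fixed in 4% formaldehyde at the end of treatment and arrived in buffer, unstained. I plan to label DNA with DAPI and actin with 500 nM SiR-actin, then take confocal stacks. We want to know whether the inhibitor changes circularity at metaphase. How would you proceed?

Yes, SiR-actin is a good choice for these coverslips.

The reason to hesitate arises in live work. The probe binds filaments tightly and stabilises them, so living HeLa cells can develop blebs and actin aggregates, even after six hours at just 100 nM. With verapamil, blebs can appear within an hour. That is when you would switch to the weaker-binding SiR-XActin. Your cells were fixed while still unstained, so they cannot react to the probe by changing shape. The usual procedure applies.

1. Rinse the coverslips in PBS. If your standard protocol includes permeabilisation, give them all the same brief treatment with 0.1% Triton X-100 and rinse again.
2. Incubate with 500 nM SiR-actin and your normal DAPI concentration for about an hour in the dark. Process both conditions side by side. Leave out verapamil, since fixed cells do not pump out dye.
3. Wash in PBS. SiR-actin stays bound through washing, and in fixed cells it is nearly twice as bright as SiR-XActin at this concentration.
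4. Mount with a spacer so that the coverslip does not squash the rounded cells.
5. Code the slides, and select metaphase cells by their aligned chromosomes in the DAPI channel, so that their outlines do not influence your choice.
6. Collect stacks with the same pixel size and exposure throughout, avoiding saturation.
7. Segment the cortex at each cell's widest plane and calculate circularity as 4π × area / perimeter². Keep the smoothing constant, because perimeter estimates are sensitive to jagged pixels.
8. Average the cells within each culture and condition, then compare inhibitor with vehicle using the three cultures as your replicates.

If the treated cells have blebs, keep them in the analysis. They formed before the stain was added and may be part of the effect you are looking for.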